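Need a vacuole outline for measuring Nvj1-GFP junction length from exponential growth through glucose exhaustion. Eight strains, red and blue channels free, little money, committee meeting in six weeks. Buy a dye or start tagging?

Start tagging. FM4-64 works well in exponential cells, but uptake slows as glucose runs out, and a half-hour chase can become about three hours by early stationary phase. An early pulse dilutes with growth, so either way outline quality would change along the very time course you're measuring. Eight strains need only one tagging primer pair, check primers and a borrowed plasmid.

I'd put mCherry on the C terminus of endogenous Vph1, which is bright and well characterized. Use 40 to 60 bases of homology and a marker free in all eight strains, such as nourseothricin resistance (100 µg/ml, after three to four hours of recovery in YPD). Transform them together and keep two verified clones each. Allow two weeks for construction, one for a pilot and two for replicates, leaving one spare. In the pilot, compare growth and junction length with the Nvj1-GFP parent.

Vph1 is depleted at the junction itself and separates into patches after glucose exhaustion, so expect gaps in the ring. Some also enters the lumen, so check that the rim is still traceable at your last time point. Measure length along the Nvj1-GFP signal, and use the red only to fit the vacuole's overall contour, with brightfield as a check.

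Take z-stacks at about 0.3 µm steps and trace each junction in the plane where it is longest, using a fixed rule such as half-maximal intensity for the ends. That matters because Nvj1 gets brighter as glucose falls. Report both absolute length and fraction of vacuole perimeter, since the vacuole grows too. Aim for 50 to 100 cells per time point in three independent cultures. Mount in their own spent medium, and use glucose test strips to align strains that grow at different rates.

If a strain won't tag in time, borrow some FM4-64, pulse at 20 µM for 30 minutes in mid-log phase, wash, and return the cells to medium from a parallel culture, treating a control identically. Dye alone would be my choice only if you cut the committee experiment down to exponential cells.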